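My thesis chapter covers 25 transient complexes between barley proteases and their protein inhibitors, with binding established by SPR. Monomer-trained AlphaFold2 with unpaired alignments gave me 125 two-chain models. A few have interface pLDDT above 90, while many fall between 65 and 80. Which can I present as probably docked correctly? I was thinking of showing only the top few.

Let interface energy make the first cut. Your top few may be excellent, but middling interface pLDDT mixes roughly correct poses with wrong ones, and switching to pTM will not fix that. Give every model a Rosetta FastRelax run with constant coordinate constraints on backbone and side chains. Then measure cross-interface energy with InterfaceAnalyzer under REF15. Present those reaching about −16 Rosetta units or lower as probable, citing high confidence as additional support. Because evidence across labs is mixed, first confirm that this works for protease–inhibitor pairs with crystal structures.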